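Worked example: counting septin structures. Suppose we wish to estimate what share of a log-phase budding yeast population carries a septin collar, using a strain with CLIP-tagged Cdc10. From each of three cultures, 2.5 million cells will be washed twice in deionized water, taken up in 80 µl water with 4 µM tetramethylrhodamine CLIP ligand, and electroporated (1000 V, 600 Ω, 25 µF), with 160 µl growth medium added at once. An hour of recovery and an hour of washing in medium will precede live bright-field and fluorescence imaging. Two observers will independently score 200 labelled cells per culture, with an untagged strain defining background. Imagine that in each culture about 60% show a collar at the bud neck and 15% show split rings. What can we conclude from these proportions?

Live CLIP labelling was developed in mammalian cells, and it relies on the ligand entering and staying long enough to react. Yeast has a cell wall and efficient drug efflux pumps, so simply adding dye to the medium works poorly. Your electroporation step supplies the missing access. Once the ligand has reacted it is covalently bound, and efflux helps clear the excess. Septin subunits are also long-lived and reused, so roughly one division during recovery and washing should dim the signal without erasing it.

Could the pulse leave you imaging sick cells? Some may die or pause, but to distort your proportions substantially, a sizeable share of those scored would have to be stalled or synchronized at one stage. A single 1000 V pulse is moderate by yeast transformation standards in a usual cuvette, the wall protects against brief exposure to water, and you add medium immediately and allow two hours before imaging. Lasting injury is therefore unlikely to dominate. Exclude collapsed or uniformly bright cells, since dead cells can trap dye.

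The denominator also matters. If "labelled" meant having a visible septin structure, you would miss early G1 cells with only diffuse signal and overstate the collar fraction. Your untagged control and bright-field images let you avoid this by counting every intact cell above background. Comparing the budded fraction of scored cells with that of the untreated culture would cheaply check both selection and any residual synchrony.

You can conclude that about 60% of labelled cells carry a collar, placing them between bud emergence and mitotic exit, while about 15% have split rings and are undergoing cytokinesis or separation. The remaining quarter are probably mostly unbudded G1 cells. A total of 75% with neck structures is plausible for actively growing yeast, so roughly 60% is a reasonable estimate of the collar-bearing share of your log-phase population.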